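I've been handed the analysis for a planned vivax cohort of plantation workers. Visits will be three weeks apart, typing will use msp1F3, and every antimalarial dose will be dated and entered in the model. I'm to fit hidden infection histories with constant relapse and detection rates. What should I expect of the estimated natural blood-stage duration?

Drugs cutting infections short would be the usual concern, but the dated doses let me allow for treatment and prophylaxis.

I'm less comfortable that persistence and recurrence carry the same identifier. When intermittent observations can't separate them, the fitting procedure supplies the episode boundaries, and its habits end up in the answer.

Here a worker showing one msp1F3 allele at four visits could have one long infection or several joined by relapses. Models of this type are known to lean towards several, so I could end up describing rapid clearance and frequent relapse in people who were infected throughout.

I should expect underestimates of both duration and time to relapse. I'll simulate the three-week schedule with true durations up to several times the fitted one, varying shape, detectability and relapse rate, and refit under the same priors. Unless long infections come back long, I'll call my estimate a probable lower bound and state that the truth may lie well above the upper credible limit.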